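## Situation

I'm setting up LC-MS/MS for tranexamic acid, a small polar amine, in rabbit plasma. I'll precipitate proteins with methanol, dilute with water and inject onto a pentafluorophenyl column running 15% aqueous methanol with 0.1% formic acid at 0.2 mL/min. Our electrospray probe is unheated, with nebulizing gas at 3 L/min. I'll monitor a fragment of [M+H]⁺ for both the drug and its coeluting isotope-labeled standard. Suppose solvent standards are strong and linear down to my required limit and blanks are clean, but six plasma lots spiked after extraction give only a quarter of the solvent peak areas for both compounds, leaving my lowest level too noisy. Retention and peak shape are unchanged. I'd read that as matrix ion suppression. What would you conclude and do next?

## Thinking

Your spikes went in after extraction, so poor recovery cannot explain the loss. A mismatched injection solvent should disturb retention or peak shape, and neither changed. A source that had simply become dirty would also weaken solvent standards injected afterward. With drug and labeled standard falling together in six lots, something in the extract is very probably reducing the yield of protonated ions. The label corrects the ratio, but cannot restore your signal-to-noise.

The remedy depends on what that something is. Phospholipids are the usual suspects after methanol precipitation, but at 15% methanol they should mostly stay on the column, and any later bleed would tend to cause drifting losses. A phospholipid removal plate could therefore leave your problem untouched.

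Salts fit better. Plasma contains roughly 140 mM sodium, much of which survives precipitation, and a small polar amine can elute close to it. Pentafluorophenyl phases can also retain cations somewhat, so being past the void does not guarantee separation. Sodium can both suppress the spray and divert your drug, which has a carboxyl group, into adducts that your transition cannot see. The labeled standard would follow it.

Your mostly aqueous flow through an unheated probe probably aggravates this, because large, slowly drying droplets tolerate salt poorly. Strong solvent standards don't exclude that, as they contain almost nothing nonvolatile. Still, I wouldn't rely on gas adjustments to recover fourfold, and injecting more would add salt along with drug.

So I agree with suppression, confidently, and favor salts as the cause, with moderate confidence. Inject one spiked extract and a matching solvent standard at high concentration in full scan. Compare m/z 158 with the sodium adduct at 180, and look for sodium formate clusters, spaced 68 apart, under the drug peak. If the salt signature is there, move to mixed-mode strong cation exchange, loading diluted and acidified sample, washing with dilute aqueous acid, and eluting with ammoniated methanol before drying and reconstituting. Judge the fix by absolute area and noise at your lowest level in the same six lots.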